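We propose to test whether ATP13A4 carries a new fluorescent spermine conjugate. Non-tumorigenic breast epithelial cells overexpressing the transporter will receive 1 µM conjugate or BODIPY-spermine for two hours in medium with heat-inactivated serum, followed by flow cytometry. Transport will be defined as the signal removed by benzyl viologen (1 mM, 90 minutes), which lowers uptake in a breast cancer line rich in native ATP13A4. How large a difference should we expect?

Review: Oxidation of the probes by serum enzymes is the usual objection, but heat inactivation already limits that. My concern is that transport is defined by a drug whose credentials come from different cells. When a process has several steps, a fall in its output does not reveal which step was hit, and another cell may manage without that step.

Polyamines are thought to be endocytosed first and pumped into the cytosol afterwards. Benzyl viologen may act ahead of the pump, on something particular to the cell type, although this is unproven. Whatever the explanation, expect almost no difference with BODIPY-spermine, even though overexpression raises its uptake about 60-fold. A conjugate carried in the same way would be wrongly rejected.

Benzyl viologen inhibits native uptake in the cancer line but does not detectably reduce it in these overexpressers. Please replace it with the competing substrate methylglyoxal bis(guanylhydrazone), or MGBG, at 10 µM for 30 minutes before adding probe. Run parental cells and the catalytically dead D486N mutant alongside, each with and without MGBG, and check viability, since overexpressers are sensitized to it. Define transport as wild-type minus mutant fluorescence in vehicle, because blockade may be partial. If the conjugate behaves like the reference probe, MGBG should lower its wild-type signal and leave both controls essentially unchanged.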